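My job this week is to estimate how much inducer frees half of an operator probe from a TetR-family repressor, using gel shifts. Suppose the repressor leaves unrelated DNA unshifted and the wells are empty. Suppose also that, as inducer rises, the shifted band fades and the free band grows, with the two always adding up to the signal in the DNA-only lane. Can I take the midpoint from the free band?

Free probe misleads when a protein precipitates with DNA, as micromolar His-tagged Csa3 does, because a ligand can then raise it without visibly reducing soluble complex. Here, though, the two bands account for all the input at every dose. Binding is specific, nothing sits in the wells, and everything the free band gains comes out of the complex. There is no hidden pool to supply it. I'll divide free signal by the DNA-only total, plot it against inducer concentration and report the midpoint as half-maximal release under these conditions.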